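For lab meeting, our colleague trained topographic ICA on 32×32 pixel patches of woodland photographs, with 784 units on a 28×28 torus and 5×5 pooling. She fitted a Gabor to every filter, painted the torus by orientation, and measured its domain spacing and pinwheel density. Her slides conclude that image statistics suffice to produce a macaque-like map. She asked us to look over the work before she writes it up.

These measurements treat the torus as a piece of cortex, which is justified only if it maps the visual field smoothly. Topographic ICA makes neighbors of units with correlated energies, and that yields only local retinotopy. A vertical cluster and a remote horizontal cluster can therefore look at the very same pixels. The decisive change is to rebuild the map where the units look.

1. Remove units whose Gabor fit has a mean absolute error greater than 12.5% of the filter's range. Expect to lose only a few percent.
2. Put every survivor at its fitted (x, y) center in the patch. Use a cyclic hue for orientation modulo 180°, and do not smooth. Judge this panel, keeping the torus beside it for reference.
3. Sort the units into K equal orientation intervals, for K = 4, 5 and 6.
4. For each class of M units, divide the region into B equal bins, choosing B close to M.
5. Calculate the divergence from a regular lattice, D = Σ p log(pB). Here p is the fraction of the class in a bin, and empty bins add zero.
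6. Repeat the calculation for 10,000 sets of M points drawn uniformly from that region, and record the observed percentile.
7. Permute orientations among the fixed centers, since uneven placement alone can inflate D.
8. Confirm that artificial domains are detected with this number of units, this field size and realistic scatter.

An unremarkable D means no domains were detected. One in the lowest 5% means like orientations are spaced more evenly than chance. Both count against her conclusion, and she should expect one of them. Good coverage would be no defense, because scrambled maps cover well. Nor would failure make the model rodent-like, as rodent cortex lacks the domains on her torus. Her spacing and pinwheel figures become relevant only if domains persist in visual space.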